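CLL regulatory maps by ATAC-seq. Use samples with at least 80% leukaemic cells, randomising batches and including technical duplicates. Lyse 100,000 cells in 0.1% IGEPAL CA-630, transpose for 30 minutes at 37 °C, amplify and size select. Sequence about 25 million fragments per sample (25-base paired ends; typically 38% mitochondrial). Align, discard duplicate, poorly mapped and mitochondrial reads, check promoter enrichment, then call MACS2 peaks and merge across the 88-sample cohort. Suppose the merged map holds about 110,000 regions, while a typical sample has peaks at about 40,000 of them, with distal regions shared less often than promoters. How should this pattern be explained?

My first question is whether each sample really has most of the 110,000 regions open and the sequencing simply misses them. Removing mitochondrial reads leaves about 15.5 million fragments, and perhaps roughly 10 million survive the other filters. If a fifth fall in 40,000 peaks, that averages about 50 fragments per peak, well above background. Weak sites will flicker around the calling threshold, especially distal ones, but shallow sequencing is unlikely to hide most of the clearly accessible regions. Subsampling reads and comparing technical duplicates will show the size of that contribution.

I also wonder about the non-leukaemic cells. At 20% or less, they could add some of their strongest peaks, but their diluted signal is unlikely to explain a gap of 70,000 regions.

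I would therefore explain the pattern mainly as a shared accessible core, rich in promoters, plus distal regulatory elements whose accessibility varies between patients with IGHV subtype, genotype and cell state. Merging 88 samples accumulates those variable sites, so the union far exceeds any one sample. Some differences will be of degree, so I would compare patients using read counts and avoid treating every missing peak as closed chromatin.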